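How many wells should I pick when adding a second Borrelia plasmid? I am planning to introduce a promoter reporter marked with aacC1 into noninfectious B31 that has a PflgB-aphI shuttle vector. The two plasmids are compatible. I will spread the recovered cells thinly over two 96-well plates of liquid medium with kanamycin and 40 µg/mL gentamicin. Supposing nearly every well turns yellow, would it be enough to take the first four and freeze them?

Most people would take a few wells, or dilute further to get single clones. Neither step establishes that the cells were transformed. Your kind of parent grows in sparse liquid culture at 40 µg/mL gentamicin with no aacC1 at all. Stopping it takes around 80, about four times the level for strains with unrelated markers, and my bet is on the kanamycin cassette as the reason.

Before electroporating, challenge the parent, its unmarked ancestor and an aacC1 strain with twofold steps from 10 to 320 µg/mL. Reproduce your selection's density, medium and duration, checking motility after at least four days and color several days later.

If the parent stops at 40, keep your plan. If it grows, try a dose of at least 80 that stops it and spares the aacC1 strain, keeping kanamycin at 200 µg/mL. Run a no-DNA plate in both cases. If that plate still grows at the raised dose, try a streptomycin marker at 100 µg/mL. If it stays red, pick four wells and freeze those that PCR confirms.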